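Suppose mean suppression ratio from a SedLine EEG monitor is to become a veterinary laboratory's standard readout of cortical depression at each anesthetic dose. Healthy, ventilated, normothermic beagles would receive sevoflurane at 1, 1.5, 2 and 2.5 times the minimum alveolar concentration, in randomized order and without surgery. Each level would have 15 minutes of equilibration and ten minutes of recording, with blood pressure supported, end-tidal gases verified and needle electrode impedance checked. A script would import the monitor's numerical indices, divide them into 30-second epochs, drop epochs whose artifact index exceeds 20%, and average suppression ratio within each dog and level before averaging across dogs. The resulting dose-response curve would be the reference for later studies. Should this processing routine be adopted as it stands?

The physiology looks well protected. Temperature, ventilation and blood pressure are controlled, so those shouldn't add much suppression of their own. Fifteen minutes at a verified end-tidal level is several brain equilibration time constants for sevoflurane, and randomization spreads any carryover. Averaging within dogs first also gives each animal equal weight.

That leaves which epochs reach the average. Dropping them is harmless if rejection is unrelated to suppression, so what would raise the artifact index at each dose? At 1 MAC, I'd think of movement and muscle activity, but suppression should be near zero there, so losing some epochs changes little. At 2.5 MAC the dog is still, and the trace may be almost flat. I'd be tempted to call that the cleanest recording, but would the monitor? Its proprietary algorithm was built for humans. A nearly flat signal could look like a faulty channel, the ECG becomes relatively prominent, and abrupt bursts can resemble interference. Good impedance rules out poor contact, but none of those misreadings.

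Would it matter? Say half the epochs have a suppression ratio of 100 and half have 60. The mean is 80, but reject the flat ones and it becomes 60. A completely suppressed dog might disappear from that dose altogether. We could get a false plateau, and every later study would inherit it. I don't know that this monitor does that in beagles, but the numerical indices alone can't tell us whether a rejection was deserved.

So I wouldn't adopt the routine as it stands. I'd save the raw EEG and have someone blind to dose review rejected and retained epochs from every level, then exclude only confirmed contamination. Wherever true suppression has been flagged, I'd score it from the trace and keep it in the curve.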